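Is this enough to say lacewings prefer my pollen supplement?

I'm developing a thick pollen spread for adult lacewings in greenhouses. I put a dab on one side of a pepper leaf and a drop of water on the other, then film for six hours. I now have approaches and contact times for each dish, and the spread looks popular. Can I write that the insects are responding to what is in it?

Best answer: Your counts accumulate whenever an insect stops at something, whether for food or because it is a moist, visible object. Water soon disappears and can set that baseline too low. Flies sometimes attend to plain agar about as much as to bait, although you'll need to check this for lacewings. Offer your spread opposite an equal-sized, additive-free agar droplet that lasts all six hours, with sides randomised. In other dishes, offer agar opposite water to measure the blank's own appeal. Analyse each pairing separately, within dishes. Your claim needs the spread to outperform agar.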